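An analyst who recovers nearly all of a drug's radioactive label from plasma assumes that its metabolites are intact. However, one can disappear during prolonged preparation, probably decaying into another that retains the label. An unchanged total can conceal a changing composition.

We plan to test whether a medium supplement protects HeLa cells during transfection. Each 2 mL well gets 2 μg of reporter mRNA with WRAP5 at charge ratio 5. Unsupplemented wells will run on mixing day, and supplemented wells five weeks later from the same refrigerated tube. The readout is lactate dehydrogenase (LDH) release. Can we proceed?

The groups meet one mixture at different ages, between which its contents can rearrange. Total peptide, like total label, hides this: the damaging free fraction probably falls. A useless supplement could therefore appear protective.

Storage time belongs in the formulation. Limited evidence puts LDH release near 20–40% with fresh particles, and very low after 30–90 days at 4 °C, with expression still good. Revise the plan as follows.

1. Run supplemented and unsupplemented wells together, with particles of identical, recorded age.
2. Use fresh particles for this test, so there is damage to prevent.
3. Refrigerate the remaining mixture for a month, then compare its LDH and expression with a fresh batch, since ageing alone may give the protection you want.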